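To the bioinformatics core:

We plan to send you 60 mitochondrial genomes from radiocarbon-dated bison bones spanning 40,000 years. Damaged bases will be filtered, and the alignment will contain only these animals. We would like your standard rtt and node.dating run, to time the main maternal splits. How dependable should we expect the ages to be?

That run decides one unknown first and treats it as certain afterwards, which leaves the remaining estimates to soak up any error. Chemists see this when they fix single-atom energies from a training average: the fitted interactions warp and can predict impossible energy drops, probably for lack of a deep binding well.

Here rtt fixes the root, and your split ages could warp either way. Its root-to-tip regression ignores shared ancestry and can choose wrongly even under a strict clock. For bones spanning millennia, we suspect the same problem but can't give its frequency.

We suggest LSD or treedater with root search enabled, so that root and ages are estimated together. We would compare that placement with rtt's and run DiagnoDating on both trees. If only the regression-rooted tree fails, use the joint fit.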